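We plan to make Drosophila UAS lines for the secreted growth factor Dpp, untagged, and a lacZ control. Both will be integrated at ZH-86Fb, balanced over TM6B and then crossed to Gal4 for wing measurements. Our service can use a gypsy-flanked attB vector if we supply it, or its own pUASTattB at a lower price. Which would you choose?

Think about the period before the cross, when a potent signal is supposed to be shut off. Shutting something down rarely removes it, and a responsive enough system will detect what is left. T cells illustrate this: a mutation meant to make their target protein, HLA-A2, unrecognisable can leave them responding, probably because a weakened signal is still sufficient.

In your flies, basal hsp70 activity would provide the weak signal, and tissues patterned by Dpp would detect it. You might lose potential founders and mistake that for bad injections.

Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill animals injected with pUASTattB constructs, probably through such leak, and an insulated backbone can recover lines where extra embryos, diluted DNA and cooling do not. Results are mixed even for Wg, and extending this to Dpp is only a suspicion. Still, I'd supply the gypsy vector. Use it for lacZ too, since insulators can alter induced expression. Start with 200 to 300 embryos each and compare survival. Poor hatching in both suggests injection damage, whereas later deaths confined to Dpp call for a new design.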